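Drug-induced gene deletion is meant to reveal what mouse sperm precursors do without a particular protein. The protein can vanish within days, and cells that need it then die and probably are not replaced. Testes collected later contain mostly cells that escaped deletion, so the defect looks mild. A system that keeps changing can erase the evidence of an intervention.

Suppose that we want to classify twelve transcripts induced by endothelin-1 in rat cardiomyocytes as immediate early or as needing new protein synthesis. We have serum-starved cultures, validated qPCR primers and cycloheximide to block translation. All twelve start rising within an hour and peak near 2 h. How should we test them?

Here too an intervention is judged after a delay, during which its effect can fade. Cycloheximide corresponds to the deletion, and continued RNA accumulation to the changing cell population. Blocked cultures can catch up, probably through stress kinase activation and missing feedback repressors, so harvesting at the peak would overcount immediate early transcripts.

Resistance at 2 h cannot establish that class, even when cycloheximide alone does little. Harvest untreated, endothelin-only, cycloheximide-only and combined cultures at each transcript's first rise, typically 1 h, and again at 2 h. Add 20 μM cycloheximide 10 minutes before stimulation. Reserve "immediate early" for inhibition below 20% throughout. A transcript inhibited by 60% at 1 h is probably second phase, however completely it recovers.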